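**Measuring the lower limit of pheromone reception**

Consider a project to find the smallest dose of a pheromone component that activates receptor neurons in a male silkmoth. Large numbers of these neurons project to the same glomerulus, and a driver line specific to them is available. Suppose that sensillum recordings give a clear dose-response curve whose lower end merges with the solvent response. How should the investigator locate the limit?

Begin by comparing the electrode with calcium imaging of the axon terminals, in moths of one genotype. A flat electrode result only puts an upper bound on the response, and reading it as silence risks setting the threshold too high.

Where dozens of similarly tuned axons converge, terminal imaging can detect responses that single-neuron recordings miss even after averaging across cells. Pooling is the likely reason, although calcium amplification or differences between preparations could also explain it. The advantage is known, on limited evidence, in one Drosophila olfactory neuron class. In moths it needs testing, and it should not be assumed if few axons are labeled or their noise is strongly correlated.

1. Express GCaMP6f in the receptor neurons, and use this line for both methods.
2. Choose solvent and three or four doses around the electrode threshold. Match delivery and trial counts, and fix the analysis windows beforehand.
3. Open the head and image the left and right glomeruli with a two-photon microscope. Start from the fly settings of 925 nm excitation and 11 Hz, taking each side separately if necessary.
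4. Present ascending doses with solvent interleaved. The fly schedule is three 500 ms pulses per stimulus, 45 s apart. Lengthen the interval if recovery is incomplete.
5. Outline both glomeruli and average ΔF/F, the fluorescence change divided by baseline, across all their pixels and the three presentations.
6. Confirm that the signal exceeds solvent and rises with dose. If possible, record projection neurons at the same dose.

Spikes remain the right measure of rate, timing and differences between cells. Their dose-response curves are also needed when testing whether a treatment alters sensitivity, since terminal calcium and firing can change separately.

Report electrode nulls as "not detected", with confidence intervals. Adopt imaging for detection if it resolves weaker doses, and otherwise stay with electrodes.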